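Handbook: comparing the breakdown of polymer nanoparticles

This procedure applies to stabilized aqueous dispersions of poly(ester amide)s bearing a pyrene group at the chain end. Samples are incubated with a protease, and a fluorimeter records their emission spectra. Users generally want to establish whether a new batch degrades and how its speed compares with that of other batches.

1. Measure R = I(387 nm)/I(376 nm) on intact particles, exciting at 339 nm. Expect about 0.61, because the label's surroundings are already water-like.
2. Follow the increase over that baseline against an enzyme-free control. Degradation raises R to around 0.67–0.69, so looking for a decrease would miss it.
3. Read frequently at constant temperature, because R can crest and partly retreat, making lone readings ambiguous.
4. Rank batches by time to the crest, which precedes complete breakdown.
5. Verify the direction with alkali-hydrolysed particles, since few polymers have been characterized.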